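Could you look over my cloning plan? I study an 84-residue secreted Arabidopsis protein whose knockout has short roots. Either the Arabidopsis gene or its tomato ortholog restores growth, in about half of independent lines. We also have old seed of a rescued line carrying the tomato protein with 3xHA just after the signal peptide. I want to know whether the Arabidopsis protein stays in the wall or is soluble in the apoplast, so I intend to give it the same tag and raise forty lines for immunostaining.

Spread that effort over several constructs, because your planned fusion could be inactive in all forty lines. Alongside it, build the Arabidopsis protein with a single short tag and with a C-terminal tag. Sow the old seed now as well, since it carries your only fusion known to work.

Rescue by both genes shows that the proteins do the same job. Whether they tolerate a tag may depend on terminal packing, surface charge and processing, which can differ even when function is conserved. The same insertion can spare one and abolish the other's activity. Be especially doubtful if important residues lie near the junction. The evidence is too thin to put odds on this, so test each construct as follows.

1. Raise a small pilot. For a 95% chance of at least one rescuer, you need n = ln(0.05)/ln(1 − p) lines, rounded up, where p is the fraction of untagged lines that rescue. Your p of 0.5 gives five lines per construct, assuming the fusion is equally active.
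2. Measure root length beside wild type, the knockout and the untagged complement, so that partial rescue is visible.
3. Check secretion and protein size by western blot. If several lines secrete intact fusion but keep short roots, change the construct. Good staining outside the cell is no reason to keep it, because inactive protein can reach the right place.
4. Expand and stain only what rescues. If no Arabidopsis fusion does, stain the functional tomato fusion and describe it as a surrogate.
5. Check the location in wild-type plants. Blot apoplastic, wall and intracellular fractions with an antibody against the untagged Arabidopsis protein. It only needs to recognize denatured protein. Include markers for each compartment and a cytosolic enzyme to reveal cell rupture.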